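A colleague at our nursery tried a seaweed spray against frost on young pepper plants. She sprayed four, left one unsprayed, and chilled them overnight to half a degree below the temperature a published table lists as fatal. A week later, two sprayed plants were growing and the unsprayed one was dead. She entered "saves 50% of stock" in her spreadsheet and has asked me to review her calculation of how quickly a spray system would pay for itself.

Measure survival in a proper unsprayed group before calculating any payback. The spray earns money only through the difference between sprayed and unsprayed survival, and the spreadsheet silently sets the latter to zero.

Suppose the spray does nothing and every plant has even odds. The lone control would die half the time, and two or more of four sprayed plants would live 69% of the time. Fisher's exact test on her counts gives a one-sided p of 0.6, so they cannot tell us whether the spray helps.

The table does not settle it either. Its entry could rest on one plant, and an extra half degree verifies nothing. She should trace how many plants were actually tested near that temperature.

For the repeat, she should randomize plants to equal groups and chill them together. For 80% power at two-sided 5% significance, each group needs about 16p(1 − p)/d² + 2/d plants, where p is the average survival rate and d is the difference. Planning for 30% against 80% gives 20 each. She can then calculate payback across the confidence interval of the measured difference.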